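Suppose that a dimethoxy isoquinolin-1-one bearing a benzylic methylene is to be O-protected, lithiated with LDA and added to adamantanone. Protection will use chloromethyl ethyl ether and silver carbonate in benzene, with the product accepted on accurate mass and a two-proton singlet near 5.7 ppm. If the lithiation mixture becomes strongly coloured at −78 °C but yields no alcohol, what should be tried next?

Proton transfer from the ketone is the common explanation, but adamantanone has only bridgehead alpha hydrogens and does not readily enolise. Attention should turn to the step where an empirical rule has been stretched to a new type of reagent. Such rules summarise a contest between pathways. Alter how the bond is made, or how easily it breaks again, and the normally minor product may become the only one.

In this case the contest is between lactam oxygen and nitrogen, and the expectation of oxygen comes from simple alkyl halides. Neither acceptance test separates the outcomes. A chemist might therefore declare the ketone too hindered without ever having offered it the intended anion.

The related methoxy 2-pyridones give grounds for suspicion, though on few examples. With this chloride, silver carbonate can give only N-alkylation, and less polar solvents favour it, whereas DIPEA in DMF can give about four parts O-ether to one of N. Oxocarbenium character is a possible cause. The N-isomer can develop the usual colour with LDA and still give no adduct. A fused ring may differ in both selectivity and reactivity, so each needs checking.

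Record a carbon spectrum first. The protecting group's methylene should lie near 91 ppm on oxygen and around 71–78 ppm on nitrogen. If it is on nitrogen, treat fresh lactam, at 0.3 M in dry DMF, with 2 equivalents of DIPEA and 3 of the chloride, a volatile carcinogen, for 3 hours at room temperature. Measure the crude ratio, varying solvent polarity if it is poor, and repeat the addition with verified O-ether before changing the lithiation.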